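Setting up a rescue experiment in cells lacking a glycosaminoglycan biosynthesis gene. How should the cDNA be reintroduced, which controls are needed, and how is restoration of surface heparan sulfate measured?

I'd use lentivirus to express the cDNA from a modest promoter such as PGK, then measure surface heparan sulfate by flow cytometry with the 10E4 antibody.

1. Leave the enzyme untagged or tag the C terminus, since most have N-terminal Golgi anchors. Silently mutate the guide site if Cas9 is still present.
2. Transduce at an MOI around 0.3, select a pool and assay after one to two weeks. An inducible vector is better if dosage matters, as excess enzyme can alter chain length or sulfation. Transient transfection, read at 48 to 72 hours, suffices for a quick answer. For that, use Lipofectamine, since polyethylenimine (PEI) can lower surface heparan sulfate by driving its internalisation, and check that empty-vector parental cells stain like untreated ones.
3. Compare parental and knockout cells carrying empty vector with wild-type and catalytically inactive rescues, ideally in two knockout clones. Confirm comparable expression by western blot.
4. Detach with EDTA, because trypsin strips proteoglycans. Stain on ice for 30 to 60 minutes, starting at 1:100, followed by anti-mouse IgM and a viability dye. Include isotype and heparinase-treated controls, and report median fluorescence relative to parental cells across three experiments.
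5. Confirm with FGF2 binding or disaccharide analysis. Make the latter your main readout for 2-O- or 6-O-sulfotransferases, because 10E4 depends largely on N-sulfation.

If rescue is weak, check expression and Golgi localisation first, then try a different expression level.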